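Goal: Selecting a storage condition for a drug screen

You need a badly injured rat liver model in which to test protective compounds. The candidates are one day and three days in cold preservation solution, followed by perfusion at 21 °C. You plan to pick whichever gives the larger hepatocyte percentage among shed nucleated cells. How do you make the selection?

Reading the first runoff is customary, but it would select the milder model, since three-day livers score about eightfold below one-day livers there. Send the first 100 ml aside. Circulate 400 ml of oxygenated, supplemented Williams Medium E repeatedly through the portal vein for 3 hours, building to 5 mmHg over 30 minutes at no more than 25 ml/min. Hepatocyte percentages in this reservoir put the groups in their true order, with three-day storage highest. Record absolute counts alongside them, and choose your model from the reservoir's group results.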